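A repeatable PCR band with the right sequence looks like proof that a bacterial isolate carries a gene. It may not. Traces of DNA from the original community can yield that band, and sequencing merely reads the same traces. Measuring copies per genome shows whether the gene belongs to the isolate.

Protein blots offer similar false comfort. Antibodies bought from several companies can converge on an unrelated protein, probably because they were raised against overlapping stretches of the target. Depleting the real protein shows which band is which. In both cases, the supposed confirmation inherits the original test's flaw.

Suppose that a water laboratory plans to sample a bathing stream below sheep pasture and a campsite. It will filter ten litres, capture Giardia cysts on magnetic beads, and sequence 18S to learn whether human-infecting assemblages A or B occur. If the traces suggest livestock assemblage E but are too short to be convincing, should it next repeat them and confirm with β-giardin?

Both proposed checks resemble the test being checked, so whatever escaped once may escape again. Repeating 18S is like sequencing the bacterial band, since it revisits what those primers selected. Adding β-giardin is like changing antibody supplier, with no assurance of a different weakness. Those cases create a false presence, however, whereas the risk here is a false absence, so the remedy must widen detection.

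In pet faeces, 18S and β-giardin assays both often miss B, probably because other assemblages amplify preferentially. Even clean, concordant sequences cannot exclude it. Stream water may behave likewise, which the laboratory can check by adding known mixtures of E with A or B to water extracts.

Its next round should include glutamate dehydrogenase on every positive sample, and perhaps assemblage-specific PCRs, all tried on those mixtures. It should record every assemblage reliably found, repeat surprises, and leave zoonotic status undetermined wherever only E appears and no assay able to reveal B has worked.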